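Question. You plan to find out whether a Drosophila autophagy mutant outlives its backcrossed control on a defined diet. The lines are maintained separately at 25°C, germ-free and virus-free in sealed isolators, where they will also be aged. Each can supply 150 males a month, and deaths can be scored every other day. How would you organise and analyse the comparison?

Model answer. Each genotype is represented by a separately kept stock, so anything else peculiar to that stock could pass for an effect of the gene. In ordinary fly rooms, symptomless Nora virus is a common candidate. It probably shortens life, and an infected control can flatter a mutant by 30–60%. That requires an infectious agent to be present or able to enter, however. These flies have none and stay sealed away throughout, while backcrossing has matched their chromosomes.

A standard design will therefore serve. Collect at least three independent cohorts, house the males at equal density, and give both lines fresh food on the same schedule. Calculate each cohort's median for each genotype and compare the medians by ANOVA, since counting individual flies as independent can mistake vial effects for genotype effects. Report the result for germ-free males on this diet.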